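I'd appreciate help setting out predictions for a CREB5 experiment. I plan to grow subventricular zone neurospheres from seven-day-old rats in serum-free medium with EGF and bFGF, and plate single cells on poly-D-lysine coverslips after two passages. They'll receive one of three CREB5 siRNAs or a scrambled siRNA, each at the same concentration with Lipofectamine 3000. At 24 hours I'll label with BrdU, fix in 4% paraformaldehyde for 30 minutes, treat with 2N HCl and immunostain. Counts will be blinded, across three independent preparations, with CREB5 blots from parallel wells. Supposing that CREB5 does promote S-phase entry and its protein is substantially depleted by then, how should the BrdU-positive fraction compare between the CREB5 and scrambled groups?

Let's start with what we count: nuclei that made DNA while BrdU was present, with the acid exposing the label to the antibody. Repair synthesis also incorporates BrdU, but usually far too little to resemble an S-phase nucleus, so we are essentially measuring replication.

Could transfection itself lower that fraction? Lipid and foreign RNA can stress primary neural progenitors, but our scrambled group gets the same reagent and RNA concentration. If CREB5 did nothing, we would expect all four groups to be similar, even if all were below untreated cells. Shared stress would have to nearly stop cycling to hide the effect, which is unlikely at ordinary doses with EGF and bFGF present.

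An individual siRNA could also slow the cycle through an unintended target, which the scrambled control would not reproduce. Three different sequences are unlikely to share that accident, especially if their effects track depletion on the blots.

With CREB5 substantially depleted by labelling, we should see a lower BrdU-positive fraction in the CREB5 siRNA groups than in the scrambled group, with stronger knockdown generally giving a larger fall. We should expect a partial reduction, since some protein will remain and cells already in S phase can still label.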